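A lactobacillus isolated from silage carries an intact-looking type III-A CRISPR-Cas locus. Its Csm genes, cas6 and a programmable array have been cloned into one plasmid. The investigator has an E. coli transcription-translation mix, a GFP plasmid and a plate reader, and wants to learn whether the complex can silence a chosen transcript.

Add all plasmids together at time zero. Making the effector beforehand seems sensible because it strengthens repression by type I-E Cascade, but it can erase repression by Csm. Use several guides complementary to the early GFP transcript, since an active complex may show nothing at a late site. After 16 hours at 29°C, calculate (targeting − blank)/(nontargeting − blank), with mix alone as the blank. Values reproducibly below one indicate repression, while negatives are inconclusive. These defaults rest on limited evidence, so check alternative schedules and sites once a guide works.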